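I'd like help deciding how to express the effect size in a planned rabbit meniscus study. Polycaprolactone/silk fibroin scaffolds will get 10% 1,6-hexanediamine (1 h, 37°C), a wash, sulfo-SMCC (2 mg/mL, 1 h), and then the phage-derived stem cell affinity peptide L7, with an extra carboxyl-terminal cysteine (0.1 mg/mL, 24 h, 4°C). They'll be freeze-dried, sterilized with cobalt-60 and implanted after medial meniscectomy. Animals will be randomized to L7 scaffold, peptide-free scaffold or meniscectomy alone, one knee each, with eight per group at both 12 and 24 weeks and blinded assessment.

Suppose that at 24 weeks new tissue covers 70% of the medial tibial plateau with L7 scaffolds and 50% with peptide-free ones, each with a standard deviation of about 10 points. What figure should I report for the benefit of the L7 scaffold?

I'll start with what the subtraction cancels. Both scaffold groups share the surgery, the base material and the healing time, so spontaneous regrowth contributes to both. Their difference measures what the L7 version adds, while the meniscectomy group shows the benefit over implanting nothing.

I wonder whether tethering could mask the peptide's binding residues. To matter, it would have to disable most of the peptide, but maleimide reacts preferentially with the added terminal cysteine, leaving the binding sequence largely free. Irradiation might damage a fraction, though drying limits that. In any case, lost activity would shrink the benefit achieved without making the measured difference wrong for the finished implant.

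Then I ask what else differs between the scaffolds. If the peptide-free ones skip the diamine and crosslinker, they also differ in surface charge and wettability, which could account for some of the gain. That affects how much I credit to the sequence itself, but leaves the comparison of the two implants valid. Controls given the same chemistry and capped with cysteine would narrow the attribution. Polycaprolactone will also persist at 24 weeks, and I would check histologically that coverage represents tissue, though similar remnants in both groups are unlikely to create a 20-point gap.

For the uncertainty, eight animals per group and a standard deviation of 10 give a standard error of 5 points on the difference. With 14 degrees of freedom, the 95% margin is about 11 points.

I would report 20 percentage points more plateau coverage than with the peptide-free scaffold at 24 weeks (70% versus 50%; 95% confidence interval about 9 to 31 points). The 40% relative increase or standardized difference of about 2 can be secondary figures, clearly labelled, with the meniscectomy-only result shown alongside.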